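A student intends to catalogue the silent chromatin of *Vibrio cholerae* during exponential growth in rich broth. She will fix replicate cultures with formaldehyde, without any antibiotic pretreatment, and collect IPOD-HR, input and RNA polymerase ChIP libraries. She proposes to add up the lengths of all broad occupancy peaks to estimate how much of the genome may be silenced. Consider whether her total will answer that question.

The telling detail is *V. cholerae* fixed without rifampicin. In at least one strain grown this way, some quiet, AT-rich regions, many overlapping H-NS sites, form long troughs in IPOD-HR.

**1. What would her total leave out?**

It would omit every such trough, including horizontally acquired DNA. Broad peaks capture a different quiet class, which is richer in GC and in metabolic genes. She needs to call extended domains in both directions.

**2. Which troughs belong in the catalogue?**

Starting at known silenced islands, she should plot each replicate's signal before polymerase subtraction with its input and polymerase tracks. A trough qualifies as a candidate when depletion repeats, input reads are plentiful and polymerase is scarce. If any condition fails, the negative score gives her no grounds to infer binding.

**3. Can she label the qualifying troughs "silenced by H-NS"?**

That requires independent evidence, such as H-NS ChIP-seq together with increased polymerase at that locus after *hns* deletion. She should report two totals of candidate silenced DNA, one for peaks and one for qualifying troughs.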